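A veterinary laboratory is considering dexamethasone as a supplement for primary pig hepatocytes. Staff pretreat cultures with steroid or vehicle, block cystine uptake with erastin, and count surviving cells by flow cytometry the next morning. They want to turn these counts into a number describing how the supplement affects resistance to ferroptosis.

Start with how survivors accumulate risk. If h(t) is the death rate among living cells, and growth and cell loss are negligible, survival is S(t) = exp(−∫h dt), integrated from erastin addition. Dividing the arms gives

R(t) = S_steroid/S_vehicle = exp[∫(h_vehicle − h_steroid) dt].

If steroid only raised the death rate, R would stay below 1, and any morning's count would give the right direction. However, dexamethasone can both deplete glutathione, raising the rate, and induce ferritin through its receptor, restricting iron and lowering the rate. If the second action eventually outweighs the first, the integral changes sign and R exceeds 1 without any cell reviving. Kidney tubular cells can switch this way between 16 and 24 hours.

It follows that R must be calculated within each replicate at several times, from first death until most controls die, with pretreatment fixed. Averaging across time can cancel the effects. Reversal requires a treatment-by-time interaction and values convincingly on both sides of 1.

Measure glutathione, ferritin and labile iron early and late. Reversal is established in only one line, and its mechanism is unproven, so check hepatocytes directly and test whether iron repletion removes any protection.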